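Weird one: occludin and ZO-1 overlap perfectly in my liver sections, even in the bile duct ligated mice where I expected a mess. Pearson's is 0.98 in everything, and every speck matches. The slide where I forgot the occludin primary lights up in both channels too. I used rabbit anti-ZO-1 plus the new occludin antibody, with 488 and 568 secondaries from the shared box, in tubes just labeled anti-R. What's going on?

Most likely both secondaries are binding your rabbit anti-ZO-1, so you're imaging ZO-1 twice. That explains the matching specks and the signal without occludin primary. "Anti-R" could mean rabbit or rat, and both tubes are probably anti-rabbit. Check the occludin antibody's host too, because if it's also rabbit, both secondaries will label both primaries.

The less likely cause is bleed-through or a channel setup error. To distinguish them, stain two sections with ZO-1 alone, give each just one secondary, and image both channels sequentially. If each tube gives junctions in its own channel, both recognize rabbit. If one secondary appears in both channels, fix the excitation and detection settings.

For the next run, use primaries from different hosts and fresh, clearly labeled, highly cross-adsorbed secondaries, typically at 1:500. If the occludin antibody is mouse, add a mouse-on-mouse block and a secondary-only control, since endogenous IgG can be substantial in injured liver. If it's rabbit, switch to a rat anti-ZO-1, use directly conjugated primaries, or stain adjacent sections. Include each primary alone with both secondaries, and expect only the correct channel to light up.

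Discard the 0.98, since these slides can't tell you what ligation did to occludin. The proteins should still overlap substantially along normal canaliculi, so also measure junction continuity and occludin intensity within a ZO-1 mask.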